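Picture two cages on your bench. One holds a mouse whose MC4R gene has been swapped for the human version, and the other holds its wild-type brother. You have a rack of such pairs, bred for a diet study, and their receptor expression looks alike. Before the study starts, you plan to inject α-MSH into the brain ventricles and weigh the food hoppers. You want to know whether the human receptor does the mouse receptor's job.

How much will you inject? If you say the customary nanomole, think about two dose-response curves, one shifted to the right. Far enough along, they share a plateau. Measure there and the brothers look identical, even though you used their natural hormone. For human MC4R, a gap visible at roughly 40 picomoles can close by 200.

So find where your wild-type animals begin responding reliably, stepping the dose three- to fivefold. Do run that pilot, because my numbers have only thin support. Then give both genotypes vehicle, that low dose, and five times more of the same peptide. Inject two hours before the lights go out, record five hours of eating, and divide by each animal's baseline. Your statistical test is the genotype-by-dose interaction.

Why keep the higher dose? Because if the humanized mice lag at the low one and catch up at the high one, you know that their receptor works but needs more ligand. And if both doses give everyone the full effect, you are still on the plateau, so go lower.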